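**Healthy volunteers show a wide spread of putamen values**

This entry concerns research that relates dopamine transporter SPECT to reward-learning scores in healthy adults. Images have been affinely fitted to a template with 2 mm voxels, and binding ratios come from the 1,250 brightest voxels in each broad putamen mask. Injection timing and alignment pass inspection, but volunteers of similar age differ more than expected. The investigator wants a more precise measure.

Most people first try another reference region, but that leaves a head-size bias untouched. Striatal volume follows intracranial volume^0.4, so affine fitting gives small heads oversized striata. A constant count then samples only their hottest centers and exaggerates binding.

Instead, average round(1250 × DET^0.6) voxels per side, where DET is the absolute determinant of the native-to-template affine in millimeters. Smaller heads must have larger DET. Plot binding against DET before and after to verify the benefit on your system. The upward trend should flatten substantially, though some will remain.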